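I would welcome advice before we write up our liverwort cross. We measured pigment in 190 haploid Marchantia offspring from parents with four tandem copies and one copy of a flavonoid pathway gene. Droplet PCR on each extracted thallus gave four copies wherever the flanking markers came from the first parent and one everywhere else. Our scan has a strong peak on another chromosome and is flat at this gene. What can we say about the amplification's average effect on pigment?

You can interpret the scan in the normal way. A flat result is misleading when repeats have been gained or lost among the offspring, leaving plants with the same markers but different doses. Your droplet counts show that each haplotype kept its parental number in the very tissue you measured. The marker comparison is therefore already a comparison of four copies with one.

Fit pigment against the haplotype at the gene, including the strong peak's genotype and any growth batch as covariates. Check the residuals, and use your usual permutation threshold for genome-wide significance. Then report the difference between haplotypes with its 95% confidence interval.

Judge that interval against the smallest pigment change you consider biologically meaningful. If it excludes changes that large, say that the amplified region has little average effect under these growth conditions. If it includes them, say that you detected no effect but lack the precision to rule one out. Substituting copy counts for haplotype would merely rescale the same predictor, so go ahead with the write-up.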